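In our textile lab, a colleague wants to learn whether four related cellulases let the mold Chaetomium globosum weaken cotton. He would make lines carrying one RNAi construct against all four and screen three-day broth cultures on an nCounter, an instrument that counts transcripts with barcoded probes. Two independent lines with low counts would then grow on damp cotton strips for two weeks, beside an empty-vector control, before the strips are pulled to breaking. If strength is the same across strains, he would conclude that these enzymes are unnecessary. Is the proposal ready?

It needs transcript counts from the cotton. In Botrytis cinerea, an RNAi construct that suppresses five xylanase genes in tomato-extract culture leaves two near wild-type levels on xylan, their substrate, and two above wild type in tomato leaves. Chaetomium may or may not do likewise. If it does, his strips could be weakened by enzymes he believes are gone, however accurate the broth counts are.

He should proceed as follows.

1. Grow both lines and the control in broth and on cotton, with at least three biological replicates. Ideally, the empty vector sits at the same locus as the construct.
2. Harvest the broth at screening age and parallel strips on the day of strength testing. Include an earlier set of strips, since decay is progressive.
3. Use probes that distinguish the four genes and lie outside the construct's fragments.
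4. Correct for background and divide each count by the geometric mean of stable fungal reference genes. Divide that value by the control's for the same material and day to obtain relative expression.
5. Read the four ratios individually, because an average can conceal an overexpressed gene.

If all four stay low on cotton, he should confirm this in the final lines and require them to agree on strip strength. He should also assay cellulase activity if feasible. In Botrytis, more than half of xylanase activity can survive a reduction in all five transcripts.

If a gene escapes, the first thing to try is another RNAi fragment or a deletion. Screening additional lines is not known to help.

"Would a new fragment definitely sort it out?" he might ask.

No. The cause of escape is unknown, and a replacement could fail too. He should try it, recount all four transcripts on cotton, and withhold the claim that the enzymes are unnecessary until every one is suppressed.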